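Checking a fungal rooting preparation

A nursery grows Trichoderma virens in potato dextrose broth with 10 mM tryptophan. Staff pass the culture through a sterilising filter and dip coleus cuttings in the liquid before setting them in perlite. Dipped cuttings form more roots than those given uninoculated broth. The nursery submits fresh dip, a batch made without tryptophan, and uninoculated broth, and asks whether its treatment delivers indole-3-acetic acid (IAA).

Rich-broth results mislead when they stand in for a fungus growing beside roots on dilute medium, where even a known producer may yield no detectable IAA. Here the cuttings receive the filtered broth itself, and no living fungus goes with it. The submitted liquid is therefore the right material to analyse, and a parallel culture in plant medium would add nothing. Proceed with the ordinary assay.

1. Measure out 30 mL of each sample. Prepare an additional portion of uninoculated broth spiked with IAA to show that the extraction recovers it.

2. Lower the pH to 3 and shake with 15 mL of ethyl acetate, protected from light. Evaporate the organic layer and take up the residue in 50 µL of solvent.

3. Apply 5 µL to a silica plate next to indole standards. Develop it in hexane, ethyl acetate, isopropanol and acetic acid at 40:20:5:1.

4. Spray with one part van Urk reagent to three parts Salkowski reagent, and hold at 90°C for seven minutes.

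5. Look for a spot with the position and colour of the IAA standard. It should be stronger in the dip than in either the unsupplemented batch or the uninoculated broth.

6. Treat Arabidopsis DR5::GUS seedlings with the diluted extracts for 24 hours. Stain them, and compare their leaves and roots with those of seedlings given solvent or IAA.

A matching spot and an active extract support the straightforward conclusion that the dip delivers auxin, probably IAA. A negative result with good recovery means that IAA is below the detection limit. The assay is qualitative, so use mass spectrometry if the nursery needs a firm identity or a concentration. Finding IAA answers the question asked, although other substances in the dip may also contribute to rooting.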